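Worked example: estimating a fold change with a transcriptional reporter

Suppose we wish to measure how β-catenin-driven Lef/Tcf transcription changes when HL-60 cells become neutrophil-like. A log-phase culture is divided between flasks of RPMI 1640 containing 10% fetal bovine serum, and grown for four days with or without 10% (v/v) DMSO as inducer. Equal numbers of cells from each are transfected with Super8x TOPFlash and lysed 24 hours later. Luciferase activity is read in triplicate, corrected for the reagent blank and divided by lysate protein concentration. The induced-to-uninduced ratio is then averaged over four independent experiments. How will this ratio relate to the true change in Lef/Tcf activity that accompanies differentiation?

I start with what the light actually requires. A cell must be alive, take up plasmid, transcribe it and translate luciferase. Only when all of that works does the signal say anything about Lef/Tcf, so I need to know what state the induced cells are in.

HL-60 cells are normally differentiated with about 1.25% DMSO. The stated 10% is eight times that, roughly 1.4 M, and is the concentration used for freezing cells. They tolerate it briefly in the cold, but at 37 °C it damages membranes and kills them. After four days I expect corpses and debris, with essentially no viable neutrophil-like cells. Counting out equal numbers won't help, because a total count would include dead cells and a viable count would find too few to transfect.

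Would the corrections rescue this? Subtracting the blank leaves a value near zero, while dead cells and residual serum still contribute protein to the denominator. I would therefore see an apparent collapse in activity even if differentiation had no effect on Lef/Tcf at all, and all four experiments would agree.

I also wonder whether DMSO could alter plasmid uptake or general expression independently of β-catenin. At a proper inducing dose, this could plausibly shift the signal severalfold, and protein normalisation would not correct it. Here it is secondary to the loss of the cells.

So I expect a ratio near zero, or one dominated by noise, that reflects toxicity and bears no useful relation to the true change. I would check whether 10% is a transcription error, then use about 1.25% DMSO and confirm viability and CD11b induction. I would also co-transfect a constitutive Renilla reporter and run FOPFlash in parallel, comparing the normalised TOP/FOP ratio between induced and uninduced cells.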